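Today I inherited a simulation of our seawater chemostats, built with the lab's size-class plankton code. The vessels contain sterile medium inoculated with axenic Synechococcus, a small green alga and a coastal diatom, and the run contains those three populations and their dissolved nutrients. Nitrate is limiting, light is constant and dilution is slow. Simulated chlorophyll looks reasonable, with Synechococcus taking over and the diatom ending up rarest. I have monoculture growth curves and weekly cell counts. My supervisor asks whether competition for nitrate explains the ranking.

Tiny cells on top, diatoms at the bottom and respectable chlorophyll make a pattern I recognize. In food-web models it can come from giving grazers of every size an identical low-food refuge, which probably shelters the strongest nutrient competitors too well. The remedy there is to let bigger grazers have higher feeding thresholds.

That explanation needs something to be eating the cells, though. These cultures are axenic, and the simulation holds only phytoplankton and nutrients. No feeding threshold enters the equations. Resource competition is the natural reading, and the standard chemostat analysis will test it.

First, I need to confirm that the simulated dilution rate D, feed composition, light and temperature match the vessels. Silicate and phosphate should remain in excess.

Second, I fit each monoculture's growth rate to μ = μmax·N/(K + N), where N is nitrate, μmax is the maximum growth rate and K is the half-saturation constant.

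Third, I calculate the nitrate concentration at which each population just replaces its losses, R* = K·D/(μmax − D). If the code includes background mortality, I add it to D. Any population whose maximum growth cannot exceed those losses washes out regardless.

Fourth, I rank the R* values, carrying through the uncertainty in the fits. With a steady supply of one limiting nutrient, the population with the lowest value should eventually exclude the others.

Fifth, I extend the run to steady state and check that residual nitrate approaches the winner's R*.

Last, I convert the weekly counts to carbon and compare each population's trajectory with its simulated counterpart, since total pigment cannot tell me who is winning.

If Synechococcus has the lowest R* and the counts follow the predicted order, I will tell my supervisor that nitrate competition accounts for the result.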